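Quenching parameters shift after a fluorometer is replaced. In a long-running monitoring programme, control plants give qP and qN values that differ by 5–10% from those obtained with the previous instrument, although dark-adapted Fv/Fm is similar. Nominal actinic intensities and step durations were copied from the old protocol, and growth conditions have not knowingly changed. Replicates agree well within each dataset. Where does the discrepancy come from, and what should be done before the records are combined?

The likeliest source is different actinic light at the leaf, since identical settings guarantee neither the same intensity nor the same spectrum. Similar Fv/Fm does not test this.

1. Measure and match irradiance at the leaf position, and check lamp colour.
2. Confirm that pulses saturate Fm′, which takes more light than Fm.
3. Check whether Fo′ is measured or calculated, compare far-red settings, and recompute both datasets with identical equations. Far-red slightly brightens some instruments' measuring light, inflating Fo′, so toggle it on a fluorescence standard and divide readings taken under far-red by the on/off ratio.
4. Run both instruments on 15 to 20 plants spanning the usual range, alternating order, and derive a conversion for any remaining bias.

If the old instrument is gone, use the controls to estimate an instrument effect, acknowledging that it is confounded with date. Either way, retain the uncorrected values and flag the changeover.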